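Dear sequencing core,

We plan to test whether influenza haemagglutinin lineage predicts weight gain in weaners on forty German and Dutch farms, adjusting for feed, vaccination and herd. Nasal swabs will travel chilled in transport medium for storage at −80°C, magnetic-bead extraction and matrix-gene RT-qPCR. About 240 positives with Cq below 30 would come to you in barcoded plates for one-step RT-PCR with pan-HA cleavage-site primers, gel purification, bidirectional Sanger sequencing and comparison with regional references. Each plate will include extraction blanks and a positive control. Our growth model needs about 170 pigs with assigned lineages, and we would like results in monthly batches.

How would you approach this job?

Your model needs assignments from about 71% of the positives, so what matters is how many samples fail and whether failure depends on lineage. Chilled transport, frozen storage and a Cq below 30 should provide adequate RNA, and the blanks cover extraction contamination. However, a good matrix result says nothing about how well the HA primers match.

Pan-HA cleavage-site assays were developed mainly for subtyping and pathotyping avian viruses. They rely on conserved primer sites and on large differences between subtypes within a short read. Your pigs will mostly carry avian-like, human-like and pandemic H1, with some H3, all of which have evolved for years in mammals. Primer mismatches could therefore make some lineages amplify poorly from swabs while the positive control works perfectly. That could leave you short of 170 and, worse, select pigs by lineage and viral load, which may itself relate to growth.

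Resolution worries me less. A clean short read may well separate the main H1 lineages against regional references, although finer clades would be uncertain. Coinfection adds to the primer problem, because lineages circulate together in nurseries, and Sanger sequencing may return either an unreadable mixture or only the better-amplified virus. Gel purification cannot separate products of the same length, and reading both strands cannot recover a template that never amplified.

I would make one change and take one precaution. Use multiplex RT-qPCR designed for European swine HA lineages as the primary typing method, which can also reveal mixed infections. Then, before starting monthly batches, check it on roughly two dozen positives spanning your farms and Cq range against full-length HA sequencing, since those primers can also fall behind viral drift. I am fairly confident that uneven dropout is a real risk with the pan-HA approach, though I cannot predict its size on your farms.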